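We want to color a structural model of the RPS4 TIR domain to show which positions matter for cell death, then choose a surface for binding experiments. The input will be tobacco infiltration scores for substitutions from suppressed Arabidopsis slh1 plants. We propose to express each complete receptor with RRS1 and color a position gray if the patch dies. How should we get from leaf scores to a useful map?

Each color inherits the limits of the construct behind it. A dead patch shows that one substitution permits death in one protein format. Gray suggests something broader, that the change has no effect on the domain.

That step fails at positions 38 and 101. A38V and L101F permit tobacco death in full-length RPS4 with RRS1, but abolish it in the isolated TIR domain, with no appreciable change in protein level. Scores from the pair can omit about a third of suppressor-derived TIR substitutions, which could change the surface you choose.

Each position therefore needs two entries. Obtain one from the complete mutant with RRS1-SLH1 and, separately, with RRS1-R plus an effector. Obtain the other from GFP-tagged residues 1–250 expressed alone, beside the wild-type fragment. Immunoblot at two days, score at three, and mark poorly accumulating proteins as uninterpretable.

Use one color for failure in both formats and another for failure in the fragment only. The second means lost autoactivity of the isolated domain and is not proof of an impaired intact receptor. Choose the surface with both sets of positions displayed.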